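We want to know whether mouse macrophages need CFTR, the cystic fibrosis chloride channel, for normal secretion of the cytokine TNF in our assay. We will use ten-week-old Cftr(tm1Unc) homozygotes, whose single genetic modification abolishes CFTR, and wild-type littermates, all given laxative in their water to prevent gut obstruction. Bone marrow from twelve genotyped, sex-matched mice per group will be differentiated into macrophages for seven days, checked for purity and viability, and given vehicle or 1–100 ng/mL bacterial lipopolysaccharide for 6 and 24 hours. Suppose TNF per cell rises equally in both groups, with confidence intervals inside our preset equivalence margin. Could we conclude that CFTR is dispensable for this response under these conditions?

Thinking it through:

An equal response only shows dispensability if the mutant cells really lack the channel. Some cystic fibrosis alleles leave residual activity, but tm1Unc disrupts the coding sequence and is a functional null. The animals are genotyped, and a germline mutation is present in every macrophage grown from their marrow, so leftover CFTR is not a credible explanation for normal secretion.

I next consider whether another difference between the groups could cancel a real defect. Mutant mice have intestinal disease, which might alter their marrow through inflammation or poor nutrition. But littermates share most of their genetic background, both groups receive the laxative, and seven days of differentiation in common conditions removes much of the influence of the donor's state. Any lingering effect would have to offset the loss of CFTR almost exactly, across doses and at both times, which is far-fetched. Purity checks, viability checks and expression per cell also keep differences in cell number from hiding an effect.

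A ceiling could conceal a change in sensitivity, since strong stimulation can drive unequal cells to the same maximum. Here the doses span a hundredfold range down to 1 ng/mL, which is ordinarily below saturation, and sampling covers both early output and later accumulation. Noise is no better an explanation. With twelve mice per group, excessive variation would widen the intervals beyond the preset margin, so intervals inside it are positive evidence of similarity.

Might other channels compensate for a lifelong absence? They might, but cells that secrete normal amounts of TNF by compensating still do not need CFTR to do so. That possibility would matter for a claim that CFTR never participates, or for one about macrophages in a diseased human airway, and your conclusion reaches neither.

With that outcome, you could conclude that CFTR is dispensable for lipopolysaccharide-induced TNF secretion by these mouse marrow-derived macrophages, within your margin and under these conditions. I have little doubt about that reading, and the experiment can go ahead unchanged.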